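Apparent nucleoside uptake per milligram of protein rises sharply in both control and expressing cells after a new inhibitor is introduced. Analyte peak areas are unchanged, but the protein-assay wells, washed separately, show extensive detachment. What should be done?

Treat the increase as a normalisation artefact. The analyte signal has not changed, and the protein wells have lost cells, so the same amount of nucleoside is being divided by too little protein. Set aside the per-milligram values from these runs, and compare the analyte to internal standard ratios for now.

The main uncertainty is whether the uptake wells also lost cells. Most likely the inhibitor or its solvent weakened attachment and the separate wash was harsher, stripping only the protein wells. If both sets detached, however, unchanged peak areas could conceal a real rise per remaining cell, for example from blocked efflux. Check any retained uptake plates or extraction pellets for protein, which may rescue the experiment. Protein from untreated wells gives only a provisional estimate.

For the repeat, measure uptake and protein in the same well. Extract with cold 80% methanol, remove the extract, let the residue dry and dissolve it in 0.1 to 0.2 M sodium hydroxide for a BCA assay, with standards in the same solution. If material lifts during extraction, spin it down and include the pellet. Coat plates with poly-D-lysine, use cells just short of confluence, keep calcium and magnesium in the washes, and add liquid gently down the wall.

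On that plate, compare buffer, vehicle and three or four inhibitor concentrations in both cell types, photographing wells before and after washing. Loss with vehicle alone implicates the solvent, so keep DMSO matched and ideally at 0.1% or below. Rounding or LDH release before washing suggests toxicity, which calls for a lower concentration or shorter preincubation. Cells that look healthy until washed need better coating and gentler handling.

If detachment persists at the concentration needed, change inhibitor or assay the cells in suspension with a rapid spin through oil. Include a known inhibitor as a positive control too, because unchanged peak areas give no evidence yet that the new compound inhibits uptake.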